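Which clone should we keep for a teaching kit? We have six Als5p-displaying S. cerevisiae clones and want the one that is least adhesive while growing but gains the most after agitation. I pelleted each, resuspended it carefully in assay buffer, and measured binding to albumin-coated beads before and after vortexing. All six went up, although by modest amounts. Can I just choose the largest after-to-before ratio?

Repeat your "before" measurement on cells that have never been centrifuged. Grow the clones in buffered medium, such as synthetic medium with 50 mM MES at pH 5.5, and slowly pipette culture directly into the bead tubes.

Als5p responds to the force of harvesting, and one spin plus careful resuspension can raise binding by well over half. Your denominators are probably already elevated, even though vortexing lifted them further. An easily triggered clone could look worst simply because preparation used up much of its response.

For each clone, measure untouched cells (U), cells spun and resuspended in the same medium (S), and spun cells then vortexed at 2,500 rpm for one minute (V). Use triplicates from two or more cultures, and fix bead incubation at 170 rpm for no more than ten minutes. Choose for low U and high V/U. Your present ratio corresponds to V/S.

Don't apply a blanket correction, because evidence across strains is lacking. S/U will show each clone's artifact. If the kit requires a buffer change, first confirm that those manipulations, done with the culture's own medium, reproduce U.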